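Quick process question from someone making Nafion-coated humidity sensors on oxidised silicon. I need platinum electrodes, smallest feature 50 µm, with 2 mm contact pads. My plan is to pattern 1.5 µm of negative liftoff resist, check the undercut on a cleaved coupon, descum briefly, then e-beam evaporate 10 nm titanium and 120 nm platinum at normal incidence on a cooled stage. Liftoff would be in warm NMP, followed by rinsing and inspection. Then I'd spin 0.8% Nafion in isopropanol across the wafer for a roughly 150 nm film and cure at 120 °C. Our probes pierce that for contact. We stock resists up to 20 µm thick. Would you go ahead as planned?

The metal stack totals 130 nm under 1.5 µm of resist, a ratio of more than eleven to one. Liftoff works when metal arrives along a straight path and an overhang keeps the deposit on the substrate separate from that on the resist. Normal-incidence evaporation and an undercut confirmed on a coupon provide both conditions. A brief descum should barely alter that profile, and any lateral loss is negligible on 50 µm features. Thicker resist would gain you nothing.

The resist also has to keep its shape and remain removable. Platinum needs a very hot source, so radiant heating can slump or harden it, but you are depositing a modest thickness on a cooled stage. Platinum's poor adhesion to oxide is handled by the titanium, and a 120 °C cure is far too cool to drive troublesome interdiffusion. The 2 mm pads are metal that stays on the wafer, so solvent has no need to travel beneath them. Any incomplete liftoff in the surrounding field would show at your inspection.

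Spin coating behaves most predictably on a flat surface, and here the electrode steps are almost as tall as the Nafion is thick. Some thinning at their upper corners is likely. That would matter for an insulating layer that had to seal the metal, but a sensing layer mainly needs to cover the gaps and touch the electrode edges. With features hundreds of times wider than they are tall, the solution can readily fill those gaps, and it tends to collect at the foot of each step. Reaching 150 nm from such a dilute solution will probably take a slow spin, although a somewhat thinner film would still respond to humidity. The Nafion goes on after the NMP has been rinsed away, so the stripper cannot attack it, and your probes already get through it at the pads.

Yes, I would go ahead as planned with the 1.5 µm resist.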